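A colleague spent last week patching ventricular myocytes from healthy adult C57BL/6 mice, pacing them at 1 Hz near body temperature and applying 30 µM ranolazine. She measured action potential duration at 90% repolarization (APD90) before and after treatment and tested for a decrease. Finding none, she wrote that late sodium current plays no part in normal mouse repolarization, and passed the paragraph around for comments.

The conclusion does not follow, and her test could have hidden an increase. Ranolazine at 30 µM can lengthen mouse APD90 while suppressing late sodium current, presumably through other channels, even with IKr nearly absent. She should repeat the experiment with the more selective eleclazine at 10 µM, confirm block in voltage clamp, and compare each cell's percentage change with time-matched vehicle responses. Shortening is expected even in healthy cells and would suggest that basal late current does contribute. Evidence is still limited, so she should check both directions on her rig.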